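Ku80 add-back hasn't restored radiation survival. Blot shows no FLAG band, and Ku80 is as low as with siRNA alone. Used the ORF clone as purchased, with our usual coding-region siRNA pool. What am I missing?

Your siRNA pool is almost certainly silencing the add-back too, since the purchased ORF carries the same target sites.

- The quickest fix is an siRNA against the Ku80 3' UTR, provided your clone lacks that region. Confirm knockdown and radiosensitisation first.
- Otherwise, choose one effective siRNA from the pool and put four to six silent changes in its target site, or order an ORF recoded at every site.

To check, transfect the plasmid with control siRNA or the pool and blot for FLAG at 48 hours. A band only with control siRNA confirms silencing. If both are blank, check delivery with GFP, then sequence for tag frame and a stop codon before any C-terminal FLAG.

For survival assays, use a stable pool, since untransfected cells dilute the rescue.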